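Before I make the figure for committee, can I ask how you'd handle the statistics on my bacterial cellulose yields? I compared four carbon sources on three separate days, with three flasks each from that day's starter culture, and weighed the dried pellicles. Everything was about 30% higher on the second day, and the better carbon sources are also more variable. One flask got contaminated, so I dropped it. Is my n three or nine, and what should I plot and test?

Your n is three independent experiments. Flasks from the same starter tell you about flask variation, while the days tell you whether the carbon source effect repeats. Since every source was tested each day, you have a randomized block design, which handles the high second day nicely.

Take the log of each yield, then average the flasks for each source on each day, giving twelve values. Logs suit your data because a 30% day effect is multiplicative and the spread grows with the mean. Run a two-way ANOVA with carbon source and day as factors and no interaction, followed by Tukey comparisons. In R, that is aov(logyield ~ source + day), with both coded as factors. In Prism, use repeated measures one-way ANOVA matched by day, assuming sphericity. Use Dunnett's test instead if your planned question was how each source compares with a control such as glucose. A mixed model on individual flasks, with random effects for day and day by source, should give much the same answer.

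Back-transform the differences and report them as fold changes with 95% confidence intervals. With only six residual degrees of freedom, a nonsignificant result doesn't show that two sources are equivalent. If an important comparison is uncertain, another day will help more than extra flasks.

Dropping the contaminated flask is fine. Average the remaining two and mention the exclusion in the legend.

For the figure, put carbon source on the x axis and dry yield in g/L on a log y axis. Show flasks as small, faint points and each day's geometric mean as a larger symbol, colored by day and joined across sources. Roughly parallel lines will show the committee that the pattern held despite the second day's shift. The legend can read, "Three independent experiments, each with three flasks per carbon source; one contaminated flask was excluded."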